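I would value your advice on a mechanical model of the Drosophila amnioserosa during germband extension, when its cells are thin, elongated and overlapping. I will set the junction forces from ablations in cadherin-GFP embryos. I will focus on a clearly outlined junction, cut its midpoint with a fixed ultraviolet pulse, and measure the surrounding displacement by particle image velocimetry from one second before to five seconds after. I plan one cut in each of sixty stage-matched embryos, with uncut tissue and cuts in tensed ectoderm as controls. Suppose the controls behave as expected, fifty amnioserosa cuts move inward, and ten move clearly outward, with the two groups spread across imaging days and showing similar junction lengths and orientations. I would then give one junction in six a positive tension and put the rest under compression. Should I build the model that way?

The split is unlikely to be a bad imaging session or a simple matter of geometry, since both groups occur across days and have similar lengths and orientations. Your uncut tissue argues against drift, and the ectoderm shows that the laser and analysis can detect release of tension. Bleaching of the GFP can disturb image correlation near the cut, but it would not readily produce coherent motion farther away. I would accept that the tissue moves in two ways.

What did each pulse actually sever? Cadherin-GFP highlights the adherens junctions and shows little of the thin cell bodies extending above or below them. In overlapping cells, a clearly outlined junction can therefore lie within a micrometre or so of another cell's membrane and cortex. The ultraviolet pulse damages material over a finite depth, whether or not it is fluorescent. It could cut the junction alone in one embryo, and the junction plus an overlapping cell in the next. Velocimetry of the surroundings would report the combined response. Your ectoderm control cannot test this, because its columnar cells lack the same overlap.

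The overlapping material includes more than membrane and cortex. It has been found experimentally in this tissue, though on limited evidence, that nuclei often lie under junctions, reaching beyond their own cell's outline, and that hitting one is associated with outward movement where most cuts move inward. That direction could not be predicted from your data, and its cause is unknown. Your ten outward cases may therefore be nuclear hits, which could occur on any day and at any junction length or angle. A membrane marker would not show that damage directly, so you need to see the nuclei themselves.

Leave the tensed class out of the model for now, and report those ten cuts as unexplained and possibly artefactual. Add histone-RFP to the cadherin-GFP embryos and record a depth stack just before firing and again after the displacement measurement. Aim one set of cuts over nuclei and another at sites with no nucleus beneath, choosing the clearance from the extent of damage in pilot cuts. Then tabulate direction against nuclear hits, scored blind. Use the cuts that spare nuclei for your forces, remembering that even these report on more than one junction, and consider positive tension only if some of them still move outward.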